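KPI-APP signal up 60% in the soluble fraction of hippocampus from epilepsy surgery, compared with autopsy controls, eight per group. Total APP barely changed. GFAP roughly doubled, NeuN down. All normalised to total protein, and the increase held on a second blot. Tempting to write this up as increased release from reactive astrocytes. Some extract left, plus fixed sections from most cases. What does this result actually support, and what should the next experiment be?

It supports more soluble KPI immunoreactivity in the surgical tissue, but establishes neither increased release nor an astrocytic source. Anti-KPI also detects full-length APP, which survives spinning if your buffer contained detergent. With GFAP doubled and NeuN down, altered cell composition could explain the rise, since astrocytes favour KPI isoforms. Surgery versus autopsy is also a confound, and the second blot shows only technical reproducibility.

1. I would first spin the remaining extract at 100,000 g for an hour and blot for KPI, sAPPα, sAPPβ and the APP C-terminus. Shed APP lacks the C-terminus. Quantify only the KPI band aligning with the upper sAPP bands, and check that those rise too. Anti-KPI can detect an extra band near 100 kDa, possibly immature APP or APLP2, so measure that separately if present.
2. Co-stain sections for KPI-APP and ALDH1L1, measuring astrocyte numbers and signal per cell, blinded. This separates more astrocytes from more APP in each. Check antibody specificity, since APLP2 also has a KPI domain.

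Check signal against postmortem interval too. Claiming release would require medium measurements from living slices or astrocytes.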